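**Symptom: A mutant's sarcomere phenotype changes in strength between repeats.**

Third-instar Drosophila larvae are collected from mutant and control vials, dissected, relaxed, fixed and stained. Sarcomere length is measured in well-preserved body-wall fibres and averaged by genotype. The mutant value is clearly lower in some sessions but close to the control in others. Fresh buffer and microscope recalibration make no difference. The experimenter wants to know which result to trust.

**Likely cause:** The animals were chosen by instar alone, and nobody recorded how long their fibres were. Third instars span a range of sizes, and sarcomeres lengthen during growth. A mutant that lags by a different amount in each collection will show a fluctuating defect.

The error is approximately the slope of sarcomere length on fibre length, times the difference in mean fibre length. With fully proportional scaling, a 10% mismatch would shift an 8.5 µm sarcomere by 0.85 µm. That is pessimistic because fibres also add sarcomeres, but true effects may be only 1–1.5 µm.

**Confirm it:** Select one muscle, such as VL3, measure it from attachment to attachment, and plot sarcomere length against that value separately for each genotype. Laboratories do not all find the same relationship, so a flat plot should send you looking for another cause.

**Remedy:**

1. Replace any Tubby controls, including TM6B siblings, because the marker shortens sarcomeres.
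2. Before repeating, choose a fibre-length range that both genotypes occupy. Try 400–500 µm for ventral-longitudinal muscles and adjust as needed.
3. Collect similarly sized larvae, allowing extras for losses, and pin them with equal tension.
4. Record both lengths in the chosen muscle. Average the in-range fibres for each larva, compare genotypes, and state how many were dropped.
5. Verify that fibre lengths are now similar. Fit `sarcomere_length ~ genotype + fibre_length + batch` to those averages and test for unequal slopes.

**If the difference disappears:** Size alone may explain it. However, if the mutation shortens fibres directly, as in hypercontraction, present both matched and unmatched comparisons and weigh the larvae.

**If the difference persists:** Assess crawling before claiming a direct role, since reduced contraction can lengthen sarcomeres in whichever group is less active. Stain myosin to examine the A-band too.

**If few fibres qualify:** Collect animals closer in size. Do not extend the regression beyond the overlap.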